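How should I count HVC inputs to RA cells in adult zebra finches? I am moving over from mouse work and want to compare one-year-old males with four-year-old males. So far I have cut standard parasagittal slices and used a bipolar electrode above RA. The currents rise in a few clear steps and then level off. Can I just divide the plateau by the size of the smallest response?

That ratio estimates how many inputs remain connected in your slice, and a standard parasagittal cut probably discards some that you could keep. People choose it because HVC and RA have similar lateral coordinates, but the tract need not stay at that coordinate. Your plateau shows only that you have run out of surviving fibers to recruit.

Start with the preparation.

1. Attach a block with a 26° slope to the vibratome stage.
2. Separate the hemispheres and glue each one dorsal side down. The natural interpretation is that the midline surface touches the block and the dorsal edge points down the slope.
3. Take 300 µm sections. Use the one with the largest expanse of RA, more than 600 µm wide, and the most HVC fibers entering it.
4. Test the plane in pilot animals, leaving one hemisphere flat as a control, because 26° is a rule of thumb from a single lab. You want a higher maximal current with about the same single-fiber current. Failing that, make sure the tilt is not reversed, then try slightly steeper or shallower blocks.
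5. Cut both age groups the same way, or differences in preservation may look like age-related input loss.

Then do the counting.

6. Clamp at −70 mV, block fast inhibition and stimulate roughly 1 mm dorsal to RA. An array lets you search for the best pair without disturbing the cell.
7. Lower the intensity until 25–75% of trials fail, and measure the successes to obtain the single-fiber current.
8. Raise it until a further tripling leaves the response unchanged.
9. Divide that maximum by the age group's mean single-fiber current. Compare the answer with 1/mean(single-fiber current/maximal current), forming each ratio within a cell.

Expect on the order of ten inputs in adults. The calculation assumes that currents sum linearly, and even a good oblique slice gives a lower bound.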